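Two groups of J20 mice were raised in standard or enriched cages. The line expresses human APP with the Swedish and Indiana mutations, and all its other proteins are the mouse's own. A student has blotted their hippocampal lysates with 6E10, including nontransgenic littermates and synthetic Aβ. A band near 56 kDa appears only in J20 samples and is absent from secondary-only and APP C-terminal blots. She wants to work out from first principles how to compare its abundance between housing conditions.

Within the detector's linear range, band intensity is the sum of background and any signal arising from transgene expression. A nontransgenic littermate reveals the background, and what remains can be attributed to APP provided no other transgene contributes.

That condition fails in mice carrying both human APP and human tau. Limited evidence suggests that mutant human tau can produce a 6E10 band near 55 kDa, so those models require a tau-only comparison. J20 mice have no human tau, and their endogenous tau gene is shared by the littermates. The existing controls therefore suffice to assign the band to APP expression.

The ordinary calculation follows. For each lane, subtract local background from the band intensity and divide by total protein to correct for loading. Average these values across mice in each housing group, then divide the enriched mean by the standard mean and give a confidence interval.

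The blank secondary-only blot argues against IgG, and the blank C-terminal blot argues against fragments retaining that end of APP. She can report the ratio for a putative Aβ assembly, using end-specific antibodies if she wants firmer identification.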